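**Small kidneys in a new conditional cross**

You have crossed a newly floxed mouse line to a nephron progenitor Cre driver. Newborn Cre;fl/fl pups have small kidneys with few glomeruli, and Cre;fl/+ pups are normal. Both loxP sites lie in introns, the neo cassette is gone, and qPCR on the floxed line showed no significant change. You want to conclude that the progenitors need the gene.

**Possible cause:** The insertions may disable the gene throughout the body. Introns can hold regulatory or processing elements, and a short amplicon does not demonstrate protein. Your controls would hide this because they retain a wild-type copy.

**Main check:** Examine fl/fl pups without Cre beside age-matched wild-type, Cre;fl/+ and Cre;fl/fl pups. Count glomeruli. In embryos that still have progenitors, detect transcript and protein on adjacent sections, using an antibody that does not recognize paralogs. Transcript without protein in Cre-negative homozygotes points to a faulty allele.

**Supporting checks:** Intercross heterozygotes without Cre, expecting 25% homozygotes, and genotype embryos if weanlings fall short. Look for known null defects in other organs.

**Action:** If Cre-negative homozygotes have normal protein and kidneys, keep your conclusion and map the lineage with a reporter. If they are partly affected, report that and credit Cre with only the extra defect. If they match the mutants, report a constitutive hypomorph. Locating the requirement will then take a better allele or tissue-specific rescue.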